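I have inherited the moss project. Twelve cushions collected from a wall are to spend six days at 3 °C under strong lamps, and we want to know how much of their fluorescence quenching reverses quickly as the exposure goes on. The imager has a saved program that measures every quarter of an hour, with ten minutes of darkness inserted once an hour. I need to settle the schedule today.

Before thinking about resolution, I should ask what these cushions can tolerate. Every reading fires a saturating pulse, and chilled Arabidopsis in bright light can be substantially inhibited by readings more frequent than hourly. Counting the extra photons would falsely reassure me, because small injuries may accumulate while repair is slow. That damage could look like the sustained quenching I am after. The long dark breaks may add stress too.

I will take Fo and Fm before dawn. Every 60 minutes I will record F′ and Fm′, switch off the lamps for two minutes, and pulse again for Fm″. Fast quenching is then Fm/Fm′ − Fm/Fm″, and slow quenching is Fm/Fm″ − 1.

The hourly figure is poorly established even for Arabidopsis, so I need a check in moss. Spare cushions will get identical cold and light but only the predawn measurement. I will compare Fv/Fm each morning and ΦPSII once on day six. Lower values in the hourly group would mean lengthening the interval. Any detailed relaxation curves can come from separate cushions.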